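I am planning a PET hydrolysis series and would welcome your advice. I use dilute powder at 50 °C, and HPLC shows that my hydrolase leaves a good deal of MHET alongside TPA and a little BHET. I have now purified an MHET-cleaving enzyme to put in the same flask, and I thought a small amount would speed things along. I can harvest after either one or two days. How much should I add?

A dose curve for these mixtures reflects two effects that run on different clocks. Interference by the second enzyme can begin at once, whereas relief of inhibition must wait until MHET would have piled up. A small dose is therefore no guarantee of a gain, and your two harvest times may need different recipes.

Prepare flasks with identical PET and hydrolase loadings, adding zero, one, two, three or six helper molecules per six hydrolase molecules. Analyze them at 12, 24, 36 and 48 hours, continuing if the gaps are still closing.

Work out conversion as (moles of TPA + MHET + BHET) × 192.2 g/mol ÷ initial grams of PET. Express it relative to the helper-free flask at that hour, and draw a separate dose curve for each time. A shrinking MHET peak alone does not show faster breakdown.

Expect the one-day curve to slope downward and the two-day curve perhaps to peak near one helper per three hydrolases. The evidence across labs is mixed, so let your own harvest-time curve decide, and repeat the series before committing.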